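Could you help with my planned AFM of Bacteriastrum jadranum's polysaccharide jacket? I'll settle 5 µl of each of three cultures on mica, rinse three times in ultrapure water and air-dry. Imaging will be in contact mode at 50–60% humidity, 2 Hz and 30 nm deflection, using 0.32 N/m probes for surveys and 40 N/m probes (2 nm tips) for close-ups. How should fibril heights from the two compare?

The fibrils first have to survive preparation. Rinsing removes salts and loosely attached polysaccharide, and drying collapses the hydrated jacket onto the mica. Heights will therefore describe the retained, dried material, but this affects both probes equally and cannot create a difference between them.

The next step is contact with the tip, which could compress, drag or cut the fibrils. Load is spring constant multiplied by deflection, so 30 nm gives about 10 nN with the 0.32 N/m probe and 1,200 nN with the 40 N/m probe, a 125-fold increase. Capillary adhesion at this humidity adds roughly a few to tens of nanonewtons. Dried fibrils attached to mica can plausibly tolerate the survey load with some compression. However, 1,200 nN over a 2 nm radius corresponds to a nominal pressure of roughly 100 GPa, far beyond what polysaccharide, mica or the tip can sustain. The tip will blunt and plough, pushing material to the scan edges or picking it up, so the final height will reflect whatever remains.

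The two sets of heights should therefore not agree. Surveys should show somewhat compressed fibrils, while close-ups will probably show much lower, severed or missing ones, possibly with scratched mica. Matching the survey load with the stiff lever would require an impractical deflection of about 0.24 nm. Close-ups should instead use a sharp tip on a soft lever at minimal deflection, or the 40 N/m probe in gentle tapping mode. Rescanning a wider area afterwards will reveal any scraped square.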